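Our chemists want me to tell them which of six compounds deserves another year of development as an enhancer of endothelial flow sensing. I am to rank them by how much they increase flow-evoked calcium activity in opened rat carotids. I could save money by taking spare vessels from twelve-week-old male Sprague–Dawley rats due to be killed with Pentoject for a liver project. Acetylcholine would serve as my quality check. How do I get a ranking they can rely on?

My ranking depends on a normal flow response in the vehicle controls, and those spare vessels will not supply one. Carotids excised from rats killed with Pentoject lose almost all their flow-evoked endothelial Ca²⁺ activity, washed or not. A useful compound might look inactive, and an apparent winner might merely be countering the euthanasia product.

My quality check would miss this, because the great majority of cells remain responsive to acetylcholine. Pyruvate in the saline does not rescue the tissue either.

I therefore need to change how the donors are killed. Approved CO₂ overdose keeps the response normal and is my first choice. Euthatal at 200 mg/kg intraperitoneally also works, should the liver group need an injection.

For each artery I will record flow at 1.5 ml/min, add compound or vehicle, repeat flow after 20 minutes and finish with 100 nM acetylcholine. I will rank the changes relative to vehicle.

I will turn down the Pentoject vessels and budget the screen on CO₂-killed rats.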